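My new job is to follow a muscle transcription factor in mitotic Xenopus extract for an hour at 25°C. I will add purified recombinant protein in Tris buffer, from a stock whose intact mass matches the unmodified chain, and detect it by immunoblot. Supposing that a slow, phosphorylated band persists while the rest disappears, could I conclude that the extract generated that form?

I should consider whether making the substrate could also have made the unexpected species. Chemists meet this when heating amino esters with base to link them also yields unwanted stereoisomers. The version that concerns me is reticulocyte translation, where kinases start phosphorylating this factor and so help it become hyperphosphorylated and protected in extract.

That requires phosphates acquired beforehand, or kinases arriving with the substrate. Each phosphate would add about 80 Da, and my stock has the unmodified mass. It is also purified, so no lysate comes along. There is no head start to erase.

I could therefore attribute the form to the extract. I will add the protein as planned, run the normal interphase and proteasome-inhibited controls, and express the sum of all bands relative to time zero.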